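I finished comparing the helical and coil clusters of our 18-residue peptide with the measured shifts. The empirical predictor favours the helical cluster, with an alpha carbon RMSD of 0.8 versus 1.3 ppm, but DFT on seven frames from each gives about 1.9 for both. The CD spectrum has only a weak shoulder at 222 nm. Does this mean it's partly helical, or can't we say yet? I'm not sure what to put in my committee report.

It may well be partly helical, but you can't give a population yet. The predictor favours helix and the CD suggests only a modest amount. A DFT tie on seven frames doesn't overrule that, since predictors often separate peptide conformations at least as well. If those frames included explicit waters, their frozen positions may be blurring the difference. That varies by system, so check by rerunning in continuum solvent alone.

Before the report, I'd do three things:

1. Plot measured alpha carbon shifts minus random coil values. A continuous positive stretch locates the helix, with about 3 ppm meaning fully helical.
2. Fit a helix/coil mixture to the measurements using the predictor's shifts, since it may beat either cluster.
3. Estimate helicity from mean residue ellipticity at 222 nm, checking the concentration carefully.

You could write: "Empirical shift analysis and CD are consistent with partial helicity, although its extent remains undetermined. DFT at the present sampling does not distinguish the ensembles."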